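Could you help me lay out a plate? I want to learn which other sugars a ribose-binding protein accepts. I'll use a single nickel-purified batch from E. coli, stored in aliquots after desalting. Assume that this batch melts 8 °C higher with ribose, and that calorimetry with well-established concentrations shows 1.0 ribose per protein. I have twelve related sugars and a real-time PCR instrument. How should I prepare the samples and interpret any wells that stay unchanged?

Use the aliquots as they are. Extra preparation is called for when a binding protein responds to nothing, because four vigorous dialyses can uncover a missed shift. That finding leans mostly on one arginine binder, and may reflect retained host ligand or interference. Your batch already shifts with ribose and binds a full equivalent, so further dialysis has little to offer.

1. Make 10–20 mM sugar stocks in the protein's buffer.
2. Add 2.5 µL of stock and 2 µL of 5× SYPRO Orange to 20 µL of 20–40 µM protein.
3. Include ribose wells as a positive control and wells with buffer in place of sugar as the reference.
4. Heat the plate and subtract the reference melting temperature from each sugar's value.
5. Send shifts above about 2 °C for calorimetry, since their size will not rank affinities reliably.

Provided the ribose control responds, read unchanged wells as suggesting selectivity, and check the closest analogues by calorimetry. Go ahead and run the plate with your existing batch.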